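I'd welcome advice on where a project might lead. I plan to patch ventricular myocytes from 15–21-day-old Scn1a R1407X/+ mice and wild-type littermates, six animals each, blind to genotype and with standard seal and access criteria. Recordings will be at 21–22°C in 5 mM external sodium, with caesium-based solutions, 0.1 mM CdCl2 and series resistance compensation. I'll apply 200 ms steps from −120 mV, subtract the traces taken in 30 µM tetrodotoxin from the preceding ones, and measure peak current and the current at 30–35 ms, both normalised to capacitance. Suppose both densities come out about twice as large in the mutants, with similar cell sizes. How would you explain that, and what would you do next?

The likeliest explanation is that mutant myocytes have more functional sodium channels, most plausibly Nav1.5, as an indirect response to losing one Scn1a copy. I would next identify the channel, then ask whether it makes the cells arrhythmogenic.

R1407X truncates Nav1.1, so the mutant protein is very unlikely to carry the extra current. Similar capacitances exclude a cell-size effect. Because peak and late current rise together, the late fraction is unchanged, which favours more active channels over defective inactivation.

The late current will be small in 5 mM sodium, so it is fair to ask whether the subtraction could mislead you. Leak drift of a few picoamps would add scatter to that measurement, but it has no reason to favour one genotype in blinded recordings with common quality criteria, and it could not double a peak of roughly a nanoamp. Tetrodotoxin at 30 µM blocks roughly 95% of Nav1.5 current, so incomplete block causes a slight, proportional underestimate in both groups. Neither would account for your twofold difference.

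To identify the channel, repeat the recordings with about 100 nM tetrodotoxin, which blocks most neuronal-type current while largely sparing Nav1.5. If the excess survives, it points to Nav1.5. Compare activation and inactivation curves, and measure Scn5a mRNA and total and surface Nav1.5, treating the animal as the unit of replication. Unchanged total protein would direct you towards trafficking or channel regulation.

Then record action potentials in physiological sodium near 37°C, looking for a faster upstroke, lower threshold, longer duration and early afterdepolarisations, and follow up with ECG telemetry. Since seizures begin around this age, younger animals or a brain-restricted Scn1a deletion would help establish whether the change arises in the heart itself or follows from seizures and altered autonomic drive.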